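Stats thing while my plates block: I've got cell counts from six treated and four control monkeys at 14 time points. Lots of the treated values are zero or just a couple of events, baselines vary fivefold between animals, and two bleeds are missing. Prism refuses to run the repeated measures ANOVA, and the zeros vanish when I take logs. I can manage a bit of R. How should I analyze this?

Use a negative binomial mixed model on the raw event counts. It accepts zeros, tolerates the missing bleeds and gives each monkey its own baseline, so you needn't add pseudocounts or impute anything.

Make one row per bleed, with animal, group, phase, target events and the number of parent events acquired, such as live CD45 cells. With ten animals, I would collapse the 14 time points into a few biologically chosen phases, such as baseline, early and late. Make phase a factor with baseline first, and set control as the reference group. Then load glmmTMB and run:

fit <- glmmTMB(events ~ group * phase + offset(log(parent)) + (1 | animal) + (1 | animal:phase), family = nbinom2, data = d)

The offset accounts for how many cells you acquired. For absolute counts, use the effective blood volume analyzed instead. Exponentiating an interaction coefficient gives the treated group's fold change from baseline relative to controls, so 0.05 means 95% depletion. The emmeans package will give you contrasts and confidence intervals. Check the residuals with DHARMa, including autocorrelation, and don't add zero inflation just because there are many zeros, since low means produce them naturally.

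Model p-values can be optimistic with so few animals, so back this up with one number per monkey: its mean over a post-treatment window divided by its mean baseline. Compare groups with an exact Mann-Whitney test, which Prism can do. With six versus four, complete separation gives a two-sided p of about 0.01. This is also your fallback if the model won't converge or a whole treated phase is zero. Choose the window from the biology rather than from where the gap looks largest, and check that neither bleed was missed because the animal was ill.

For the figure, plot every monkey on a pseudo-log axis, with open symbols for zeros. Report those as below detection, since zero events means fewer than about three per number of cells acquired, at 95% confidence.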